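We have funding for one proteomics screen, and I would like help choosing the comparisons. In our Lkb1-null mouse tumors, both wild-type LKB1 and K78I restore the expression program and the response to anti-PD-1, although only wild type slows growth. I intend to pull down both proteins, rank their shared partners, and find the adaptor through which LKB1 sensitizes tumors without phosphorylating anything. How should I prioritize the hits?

Hold the screen until you know that there is a noncatalytic mechanism to find. K78I reportedly has around a tenth of normal activity, so your pattern fits an immune response that needs little catalysis and growth control that needs more. Shared binders would turn up under either explanation.

First, make a line expressing inactive D194A at the same level, and confirm normal localization and STRAD and MO25 binding. Compare phospho-SIK and phospho-AMPK across all four lines, with wild-type lysate diluted into null lysate to establish detection below 10%.

Next, score log expression of LKB1-responsive genes and treatment benefit separately as (mutant − vector)/(wild type − vector). Expect D194A transcription to look like the knockout. The case for immunotherapy response is less direct, so test that yourself.

If D194A restores the response, run your pulldown and prioritize partners it shares with wild type. If K78I is the only mutant that does, spend the money on phosphoproteomics. Prioritize sites restored by wild type and K78I but not D194A, then test constitutively active substrates for rescue.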